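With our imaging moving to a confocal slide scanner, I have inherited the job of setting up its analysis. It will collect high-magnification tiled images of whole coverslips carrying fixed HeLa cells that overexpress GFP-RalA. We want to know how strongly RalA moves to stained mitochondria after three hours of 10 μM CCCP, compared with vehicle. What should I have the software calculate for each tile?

After CCCP, RalA in these cells collects mainly beside mitochondria, and a count of shared pixels leaves neighbouring signal out. Scanning thousands more cells will not change that.

Before launching the batch, I will open tiles from each condition and trace line profiles through both channels. Coincident peaks would justify overlap, but I expect an offset. For that I will have the software score proximity, crediting both signals within one sliding window, initially 64 × 64 pixels. I will run vehicle tiles identically and describe a rise as relocalization near mitochondria.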